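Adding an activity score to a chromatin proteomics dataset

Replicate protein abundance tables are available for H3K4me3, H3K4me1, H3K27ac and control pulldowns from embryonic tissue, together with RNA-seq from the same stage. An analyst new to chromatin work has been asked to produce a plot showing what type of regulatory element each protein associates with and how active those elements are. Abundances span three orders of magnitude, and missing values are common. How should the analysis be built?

Build a scatter plot with one point per protein, showing promoter versus enhancer preference horizontally and an H3K27ac activity score vertically.

- Log2 transform abundances, check replicate agreement and normalise within each pulldown type, keeping controls separate because they should contain less protein.
- Keep proteins detected in at least two replicates of one mark. Impute low values only where a protein is consistently absent from a condition, and flag those points.
- Use limma to select proteins enriched over control in any mark, starting at twofold and 5% FDR.
- Calculate element preference as log2 H3K4me3 minus log2 H3K4me1, after adjusting for pulldown recovery, for example with core histones. Positive values suggest promoters and negative values enhancers, with near ties marked ambiguous. Ratios cancel most of the abundance range.
- Flag Polycomb (PRC1 and PRC2) calls as unreliable, even when replicates agree. These proteins spread around repressed promoters with similarly low levels of both marks, so PRC2 subunits such as SUZ12 can narrowly get false enhancer calls. Your tissue may differ from embryonic stem cells in this, so check against ChIP-seq where available.
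- Calculate activity as log2 H3K27ac minus the log2 of the mean linear abundance in the two methylation pulldowns, with the same recovery adjustment. If this mostly tracks preference, compare activity within each class.

Check that TAFs fall towards promoters, p300 and BRD4 score as active, and Polycomb proteins score low for activity.

Leave RNA-seq out of the score, because a protein's own transcript says little about the elements it occupies. If matching ChIP-seq exists, use expression of nearby genes as validation. Label the axis as relative H3K27ac association, since it is a proxy averaged across the tissue's cell types.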